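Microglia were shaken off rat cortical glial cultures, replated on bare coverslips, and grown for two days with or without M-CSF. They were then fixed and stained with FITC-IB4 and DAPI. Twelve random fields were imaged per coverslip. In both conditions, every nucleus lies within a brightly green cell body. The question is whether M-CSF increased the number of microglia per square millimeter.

Count the IB4-positive cells as usual, and divide by the area imaged. The justification follows from how a stained cell becomes a count.

Suppose the fields contain R round and B branched microglia, detected with probabilities p and q. The expected count is C = pR + qB, whereas the true total is N = R + B. The shortfall is therefore N − C = (1 − p)R + (1 − q)B.

In mixed rat cortical cultures, p can be near one while q is low, because branched cells fade into the weakly stained astrocyte layer. A change in shape then changes C even when N stays constant, so totals require Iba1 or CD11b.

Any missed cell, however, would leave a nucleus without a bright body around it. These images contain no such nuclei in either condition. The shortfall is effectively zero, giving C = N.

Count one cell per nucleus, divide by the summed field area in square millimeters, and compare treated and untreated sister coverslips across independent preparations.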